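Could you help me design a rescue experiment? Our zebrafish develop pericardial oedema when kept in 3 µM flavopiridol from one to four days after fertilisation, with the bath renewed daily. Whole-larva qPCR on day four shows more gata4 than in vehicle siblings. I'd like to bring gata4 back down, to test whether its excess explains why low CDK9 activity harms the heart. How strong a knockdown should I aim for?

Most people would start by titrating a gata4 morpholino, but that could deepen an early shortage. Under flavopiridol, gata4 can dip before overshooting, and polymerase II Ser2 phosphorylation can normalise by day four while heart defects persist.

First measure gata4 and normalised phospho-Ser2 against age-matched siblings, a few hours into treatment and daily thereafter. Base the rescue on the earliest RNA with clearly reduced phosphorylation, since expression can rebound even under sustained inhibition. If gata4 falls there, test restoring it instead. Check hearts too, as whole larvae may not represent them.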